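It is easy to misread every surviving colony as a flagellar mutant when Salmonella are selected for flagellar export of an antibiotic-resistance protein. Some export it through an altered general channel instead, and stay resistant when flagellar export is disabled. An endpoint shows that a job was done, but identifying the route requires closing one off.

Exercise.

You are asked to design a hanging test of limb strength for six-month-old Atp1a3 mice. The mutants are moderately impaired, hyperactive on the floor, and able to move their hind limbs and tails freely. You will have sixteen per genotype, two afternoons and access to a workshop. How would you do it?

Solution. Staying suspended is another job with several routes, and a working route can disguise a damaged one. Grip corresponds to flagellar export, and bracing with the rest of the body to the general channel. Apparatus rich in holds could therefore make weak mice look sound. We cannot delete a behaviour as we would a gene, so we must observe it and limit its usefulness.

On an inverted cage top, impaired mice can equal wild-type times, probably by hardly moving, hooking their hind paws and wrapping their tails. This occurs even in a hyperactive line, and larger groups would not make equal times reassuring.

On the first afternoon, film the cage-top test and score those behaviours. On the second, fix a metal rod, 3 mm by about 90 cm, between posts 60 cm above padding. Give three trials of up to 60 seconds, noting falls, raised hind paws and travel. Count reaching a post as success, and analyse each trial separately, since controls may improve while mutants do not.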